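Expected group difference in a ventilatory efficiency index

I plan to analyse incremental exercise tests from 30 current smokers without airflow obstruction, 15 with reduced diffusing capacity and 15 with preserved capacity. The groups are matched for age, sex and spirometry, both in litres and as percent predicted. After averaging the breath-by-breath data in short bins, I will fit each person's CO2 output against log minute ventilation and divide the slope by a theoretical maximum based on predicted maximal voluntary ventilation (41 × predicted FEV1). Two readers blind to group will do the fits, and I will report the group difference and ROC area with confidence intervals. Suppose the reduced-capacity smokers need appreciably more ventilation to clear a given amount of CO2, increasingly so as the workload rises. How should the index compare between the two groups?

The index should be lower in the smokers with reduced diffusing capacity.

The slope describes how much extra CO2 output a person achieves for each proportional increase in ventilation. If the reduced-capacity smokers need more ventilation for a given CO2 output, and that proportional excess grows with workload, their points move progressively further to the right on the log ventilation axis. Their fitted lines are therefore shallower. A fixed percentage excess would only shift the line sideways, so it is the widening gap you describe that lowers the slope.

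Because the denominator comes from predicted FEV1, you might wonder whether it could separate the groups through age, sex or height alone. That would require the groups to differ in predicted FEV1. Yours are matched for FEV1 both in litres and as percent predicted, which means that their predicted values are essentially matched too. Both sets of slopes are divided by about the same ceiling, so the group difference will reflect what happened during exercise. For illustration, a 20% lower mean slope would give a roughly 20% lower mean index.

Report the difference as reduced minus preserved, which should be negative, and treat low values as indicating reduced capacity in the ROC analysis. The area should exceed 0.5, by an amount that depends on how much individuals overlap, and with 15 people per group its confidence interval will probably be fairly wide.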